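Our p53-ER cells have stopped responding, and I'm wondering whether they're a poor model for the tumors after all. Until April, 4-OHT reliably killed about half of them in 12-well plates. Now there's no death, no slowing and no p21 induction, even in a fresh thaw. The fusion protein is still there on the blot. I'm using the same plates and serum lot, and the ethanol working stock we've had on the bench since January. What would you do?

I'd replace the 4-OHT before doubting the model. It degrades in light and isomerizes in solution, and yours has been on the bench since January. Losing p21 along with the death and arrest, even in a fresh thaw that still expresses the fusion, suggests the switch is simply not being turned on.

Dissolve fresh powder, preferably the Z isomer, at 1 to 10 mM in ethanol. Compare old stock, new stock and vehicle at your usual dose, adding 100 nM and 1 µM of the new one. Check p21 or MDM2 mRNA at 4 to 6 hours, p21 protein at 8 to 24 hours, and death at your usual endpoint. If only the new stock works, you have your answer. Store it in small, tightly capped, dark aliquots at minus 20 °C, and repeat any important experiments from the weeks before it failed, since potency probably faded gradually.

If fresh drug also fails, test it in another ER fusion line, such as a CreER reporter. If it works there, check your cells for mycoplasma, sequence the fusion, and go back to the earliest freeze or rederive the line, because leaky p53 activity selects for inactive mutants that still show on a blot. Nothing so far suggests that these cells are a poor model for the tumors.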